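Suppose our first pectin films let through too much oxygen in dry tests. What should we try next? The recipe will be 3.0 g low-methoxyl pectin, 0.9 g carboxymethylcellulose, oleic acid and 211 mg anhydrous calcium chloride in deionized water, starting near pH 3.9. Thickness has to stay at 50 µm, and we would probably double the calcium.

Before increasing a reagent, consider what else it does to the mixture. If adding it also makes its binding partners less receptive, the shortage may be of usable sites, and a larger dose won't cure that.

This salt lowers your blend to about pH 3.5, where only half of pectin's carboxyl groups carry the charge that calcium needs. Doubling it could crack the films and persuade you that crosslinking has nothing more to offer.

Keep the calcium at 1.9 mmol and change its counter-ion. Use 354 mg anhydrous calcium propionate, or otherwise 334 mg acetate monohydrate. These raise the pH to 4.4–4.8 and can cut oxygen permeance, probably by making more sites available. The benefit hasn't appeared in every lab, so verify the pH and run replicate chloride films beside the new ones, comparing permeance multiplied by thickness.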